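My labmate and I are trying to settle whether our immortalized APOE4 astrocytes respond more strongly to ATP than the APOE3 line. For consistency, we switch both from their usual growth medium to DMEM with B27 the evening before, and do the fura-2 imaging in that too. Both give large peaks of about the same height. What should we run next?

Matching peaks like these can arise when APOE3 cells lose serum. Their response more than doubles within minutes, reaching APOE4 size, and stays high overnight. B27 does not prevent this.

Put both lines back in 10% fetal bovine serum, allow 20-30 minutes there after dye loading, and keep it in the perfusate and ATP. Run B27 alongside as a withdrawal condition. Restoring serum should lower only the APOE3 peaks. Since the evidence covers just one pair of lines, confirm this across three passages and another serum lot.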